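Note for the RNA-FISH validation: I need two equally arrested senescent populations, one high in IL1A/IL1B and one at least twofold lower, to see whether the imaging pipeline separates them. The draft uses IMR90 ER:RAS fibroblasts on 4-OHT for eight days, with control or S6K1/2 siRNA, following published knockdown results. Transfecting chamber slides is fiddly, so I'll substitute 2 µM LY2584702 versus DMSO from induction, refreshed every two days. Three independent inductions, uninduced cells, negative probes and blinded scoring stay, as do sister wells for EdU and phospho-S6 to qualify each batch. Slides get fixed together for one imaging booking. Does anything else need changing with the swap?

The twofold difference is the known answer against which your pipeline will be judged, and your reason for expecting it comes from knockdown. Removing S6K1 and S6K2 proteins is not necessarily equivalent to adding LY2584702, which is chiefly characterized as an S6K1 inhibitor. At 2 µM it may inhibit both well enough, but residual S6K2 activity, functions that don't require catalysis, or feedback over eight days could leave IL1A and IL1B higher than the siRNA would. The drug may work, but the size of its effect is now an assumption.

Your sister wells don't test that assumption. EdU addresses the worry that treatment from induction lets cells escape arrest, and phospho-S6 shows that the compound is active on your refresh schedule. A batch could pass both while its IL1 transcripts barely move. Uninduced cells show whether the probes detect induction, and negative probes and blinding cover background and scoring bias, but none establishes the gap between the two senescent populations.

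That matters if the images show little separation, because you couldn't tell whether the pipeline had missed a real difference or correctly reported a small one. Three inductions would just repeat the ambiguity, and you would have used your one booking. Going straight back to siRNA would restore the fiddly transfections before you knew they were necessary, whereas measuring the transcripts independently costs a few wells and about a day.

Keep the inhibitor, and add day-eight RT-qPCR for IL1A and IL1B on sister wells from each induction, timed so that you have the result while the booking can still be moved. If both transcripts are at least twofold lower than with DMSO and arrest is comparable, image the slides. If they fall short, postpone the imaging and remake the low population with the siRNA, holding it to the same qPCR threshold.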